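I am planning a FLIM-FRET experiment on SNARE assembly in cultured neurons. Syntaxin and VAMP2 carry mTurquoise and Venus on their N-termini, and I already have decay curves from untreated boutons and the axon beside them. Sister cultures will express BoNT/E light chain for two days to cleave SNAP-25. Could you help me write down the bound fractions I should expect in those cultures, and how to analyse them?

Predict nearly empty shafts but boutons that remain hotspots, at around 15% bound.

Blocking exocytosis for two days clears the post-fusion cis complexes, which are spread about evenly along the axon. It is natural to expect boutons to empty too, since stable ternary complexes need SNAP-25. However, FRET only requires the two tagged proteins to be close, and they stay associated in boutons. Binary complexes promoted by the active zone are the likely explanation, although tethering could contribute.

Fit two exponentials, near 0.5 and 3.5 ns. Unless your software models incomplete decay, multiply each amplitude by 1 − exp(−T/τ), where T is the pulse interval and τ is that component's lifetime. The fast amplitude divided by the sum is the bound fraction, A1. Match cultures at near-endogenous acceptor levels, because A1 rises with acceptor expression.

For each untreated bouton, calculate A1(bouton) − A1(adjacent shaft), choosing shaft without docked vesicles. That difference, plus several points for this pair, is your forecast. Confirm cleavage by SNAP-25 immunostaining and loss of shaft signal.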